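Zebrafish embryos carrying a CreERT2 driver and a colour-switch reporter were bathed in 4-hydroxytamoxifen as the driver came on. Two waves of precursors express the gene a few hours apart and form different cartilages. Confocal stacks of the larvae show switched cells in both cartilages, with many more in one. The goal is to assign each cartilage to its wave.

Start treatment progressively later in sibling batches, and score switched cells over total cells in each cartilage. The cartilage that loses label first derives from the earlier wave. Heavy labelling after early treatment cannot establish order, because a later wave with stronger driver expression may recombine better even as drug declines. Treating before expression begins risks sparse label without selectivity. To mark the first wave alone, use a driver absent from the second. The expression bias rests on correlative mouse evidence, so compare CreERT2 staining between stages in your fish.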